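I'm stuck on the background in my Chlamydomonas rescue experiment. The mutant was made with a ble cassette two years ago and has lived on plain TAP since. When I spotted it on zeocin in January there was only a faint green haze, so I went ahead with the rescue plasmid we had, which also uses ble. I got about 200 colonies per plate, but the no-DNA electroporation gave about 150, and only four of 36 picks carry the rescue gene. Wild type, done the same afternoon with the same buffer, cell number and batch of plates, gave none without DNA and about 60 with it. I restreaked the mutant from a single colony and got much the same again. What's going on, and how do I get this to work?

The background almost certainly comes from the mutant's original ble cassette. Transgenes often become silenced in Chlamydomonas without selection, and January's haze probably reflected residual expression. Among millions of plated cells, some express it well enough to form colonies. Your wild-type controls clear the plates and buffer, and restreaking cannot help because every cell still carries the cassette.

Switch markers, since more zeocin would also cost you real transformants. Put the rescue gene in an aphVIII vector and select on 10 µg/ml paromomycin, or use aph7'' with 10 to 20 µg/ml hygromycin. First plate a full transformation's worth of mutant cells to confirm that the dose kills them. Use linearised DNA, allow overnight recovery in dim light, and keep the no-DNA control. To avoid cloning, cotransform your current plasmid in excess with an aphVIII fragment, though only a minority of colonies will carry both.

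Meanwhile, your four positives may be all you need. Streak them to single colonies, confirm that the rescue gene is intact and expressed and the original insertion is still there, then score the phenotype beside a few PCR-negative siblings. At your current rate, screening another 96 picks should give about ten more. If rescue restores something selectable, such as growth without acetate, you could select for that directly.

Freeze good lines early, because the rescue gene can go silent too.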